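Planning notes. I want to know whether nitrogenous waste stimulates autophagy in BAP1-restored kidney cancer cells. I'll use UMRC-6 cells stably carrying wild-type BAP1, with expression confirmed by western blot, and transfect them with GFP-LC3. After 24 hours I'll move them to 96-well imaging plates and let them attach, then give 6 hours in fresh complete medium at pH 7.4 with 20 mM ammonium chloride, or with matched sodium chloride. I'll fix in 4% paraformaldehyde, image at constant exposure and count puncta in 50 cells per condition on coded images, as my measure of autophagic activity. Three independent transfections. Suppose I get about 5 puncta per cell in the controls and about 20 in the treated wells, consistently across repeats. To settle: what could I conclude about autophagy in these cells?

Ammonium chloride at 20 mM is a standard way to block lysosomal degradation. Ammonia crosses membranes and is protonated in acidic compartments, raising their pH even when the medium stays at 7.4. LC3 turnover slows, and GFP that acid would normally quench remains visible. Six hours is ample for basal autophagy alone to take the count from 5 to 20. Ammonia can also induce autophagy, particularly at lower concentrations, but this count cannot separate the two effects, and the sodium chloride control only matches the added salt.

I could conclude that LC3-positive structures accumulate, probably largely through impaired clearance. I could not claim stimulation, since completed autophagy may well have fallen.

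Next, I'll test a range of roughly 1–20 mM, each with and without saturating bafilomycin A1 for the final 2 hours, and blot for LC3-II and p62. Greater LC3-II build-up during the block than in bafilomycin-only cells would support increased formation. Tandem mCherry-GFP-LC3 will show whether the structures acidify. Any claim about BAP1 also needs empty-vector cells.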